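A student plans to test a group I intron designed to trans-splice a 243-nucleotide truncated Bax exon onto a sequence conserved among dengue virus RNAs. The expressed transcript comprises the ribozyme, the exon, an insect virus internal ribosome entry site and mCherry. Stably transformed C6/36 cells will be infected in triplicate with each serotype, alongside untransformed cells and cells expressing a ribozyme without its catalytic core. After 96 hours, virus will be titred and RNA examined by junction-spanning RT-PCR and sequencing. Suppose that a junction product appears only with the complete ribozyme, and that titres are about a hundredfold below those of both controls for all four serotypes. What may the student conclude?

A product with the predicted junction sequence shows that the Bax exon has been joined to viral RNA at the intended site. Template switching during RT-PCR could in principle create such a junction, but infected cells expressing the coreless ribozyme contain both viral RNA and the exon, and they give no product.

That control also helps to interpret the titres. It shares the targeting sequence, exon, internal ribosome entry site, mCherry and history of selection, yet yields as much virus as untransformed cells. Antisense binding or the burden of expression therefore does not explain the reduction. A hundredfold difference is also well beyond ordinary titration error.

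Splicing both disrupts viral RNA and supplies a Bax coding sequence, and these measurements do not apportion the effect between RNA loss and cell death.

The student may conclude that the ribozyme trans-splices onto dengue RNA in C6/36 cells and, in a manner dependent on its catalytic core, lowers infectious yield by about 99% at 96 hours for the tested strains of all four serotypes.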